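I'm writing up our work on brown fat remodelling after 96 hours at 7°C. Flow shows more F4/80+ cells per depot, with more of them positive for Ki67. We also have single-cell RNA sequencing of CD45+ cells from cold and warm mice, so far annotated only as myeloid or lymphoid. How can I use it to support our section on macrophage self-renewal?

Counts and Ki67 can rise together when one population accumulates and another divides inside the same gate. In cold brown fat, macrophages are probably recruited, while dendritic cells appear to do most of the cycling. The monocyte-derived ones express F4/80 and therefore enter your gate. This picture rests on transcripts from one depot and time point, with recruitment inferred, so check it in your own cells.

First, recluster the myeloid cells. Separate monocyte-derived dendritic cells (Cd209a, Itgam), type 1 dendritic cells (high Irf8), resident macrophages (Folr2, Mrc1) and lipid-handling macrophages (Trem2, Gpnmb). Overlay Adgre1, which encodes F4/80, with Mki67, Top2a and Birc5. For each temperature, tabulate which subsets supply the cycling Adgre1+ cells.

Next, confirm by flow after a two-hour EdU pulse on day four. Gate out eosinophils and monocytes, then count and score CD64+MerTK+ macrophages separately from the remaining CD11c+MHCII+ dendritic cells.

Keep the proliferation claim only if macrophage labelling itself increases. Until then, your flow results describe "F4/80+ myeloid cells" and cannot explain macrophage expansion.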